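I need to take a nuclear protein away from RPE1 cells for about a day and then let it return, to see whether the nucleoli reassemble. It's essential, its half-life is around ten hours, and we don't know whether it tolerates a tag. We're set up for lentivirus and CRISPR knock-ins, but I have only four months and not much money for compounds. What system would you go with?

I'd use AID2, knocking a mini-AID tag into both alleles and supplying OsTIR1(F74G) by lentivirus. It typically clears proteins within a few hours and reverses on washout, and the ligand, 5-Ph-IAA, costs little at the usual 1 µM. With a ten-hour half-life, RNAi or CRISPRi would need two or three days to deplete well, and recovery would be slow.

Tag the N and C termini in parallel, using Cas9 ribonucleoprotein and a donor with a fluorescent marker for sorting. Because the protein is essential, healthy homozygous clones with normal localisation and nucleoli are good evidence that the tag is tolerated. Check your selection markers first, as hTERT RPE1 lines often already resist puromycin or hygromycin.

Allow two months for clones and one for validation. Titrate down to the lowest effective dose, wash three times with warm medium, and follow protein return and nucleolar markers over 48 hours, since recovery needs new synthesis. Include ligand-treated untagged cells and a sample without washout.

If you would rather skip OsTIR1, dTAG needs only the knock-in, although washout can be slower. If you have no homozygous clones by week eight, express a degron-tagged, guide-resistant cDNA by lentivirus and knock out the endogenous gene. If neither end tolerates a tag, fall back on doxycycline-inducible CRISPRi.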